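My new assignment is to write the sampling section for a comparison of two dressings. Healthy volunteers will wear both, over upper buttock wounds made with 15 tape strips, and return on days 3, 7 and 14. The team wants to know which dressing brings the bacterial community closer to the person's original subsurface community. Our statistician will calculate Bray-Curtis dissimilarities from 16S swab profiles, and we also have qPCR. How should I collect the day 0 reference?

Both dressings get scored against this reference, so the ranking depends on its containing real skin DNA. Swabbing the new wound would be convenient, but 15 strips on the upper buttock can take bacterial DNA below detection. Most of what a swab picks up comes from the layers I'd have just peeled off. I might then favor whichever dressing gave a profile most like our reagents. I need to set reference depth and wound depth independently.

First I'll test our tape, as the counts have little data behind them and aren't consistent from lab to lab. Four volunteers will each have separate patches stripped 0, 5, 10, 15 and 30 times. Their swabs will go through 16S qPCR beside swab, tape and extraction blanks. If 10 is dependably above the blanks and 15 isn't, my counts stand. Otherwise I'll start from the deepest dependable level and revise the wound depth with the team.

On day 0, one buttock gets three 2 cm² patches, at 0, 5 and 10 strips. The last is my subsurface reference, a practical choice that hasn't been shown to be optimal. I'll rub each firmly about 50 times with a swab soaked in buffer, and allow for pre-amplification because yields will be low.

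The other buttock gets six 2 cm² wounds of 15 strips, one for each dressing at each visit. Swabbing can change a patch, so none gets sampled twice. These wounds retain some stratum corneum, which is acceptable because we don't need exposed living epidermis.

Variation between people exceeds variation between depths, so I won't pool references. I'll ask the statistician to calculate each wound's dissimilarity from its owner's deep and surface baselines, then compare the dressings within each person.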